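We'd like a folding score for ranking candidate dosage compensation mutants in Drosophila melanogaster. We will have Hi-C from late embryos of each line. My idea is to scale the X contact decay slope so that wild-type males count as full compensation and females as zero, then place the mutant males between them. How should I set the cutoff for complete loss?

Anchor zero on males in which compensation alone has been disabled. Females also differ in having paired Xs, and lack of pairing probably contributes to the shallower male slope. A mutant with no compensation could therefore look partly functional on your scale, even at equal depth.

Match coverage, then fit log contact against log distance over 50–375 kb, separately for active and inactive chromatin. If the disabled males differ from wild-type males beyond replicate scatter, set your cutoff from their range. If they don't, rank the mutants by X-linked expression instead.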